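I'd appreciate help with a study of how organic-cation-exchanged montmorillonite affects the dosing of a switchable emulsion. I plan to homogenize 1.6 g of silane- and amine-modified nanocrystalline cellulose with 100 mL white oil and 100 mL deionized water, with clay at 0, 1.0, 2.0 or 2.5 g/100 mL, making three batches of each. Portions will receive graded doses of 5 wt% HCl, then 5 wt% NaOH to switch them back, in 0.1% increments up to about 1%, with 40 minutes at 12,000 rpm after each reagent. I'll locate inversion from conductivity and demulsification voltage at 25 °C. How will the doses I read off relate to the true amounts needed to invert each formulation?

Acid protonates the amines and makes the cellulose more water-wettable, favouring oil-in-water, and alkali reverses this. When water becomes continuous, conductivity rises sharply and demulsification voltage collapses, so the two measurements should bracket inversion between neighbouring doses.

The clay could take up some reagent. If your percentages are volumes of reagent solution per volume of emulsion, one step is roughly 0.3 mmol per 200 mL. Organic cations already occupy most exchange sites, but edge groups and leftover sites on a few grams of clay might consume something of that order. That would matter if you wanted to assign a shift specifically to the interface. For dosing, however, whatever the clay consumes is part of what that formulation really needs, so it introduces no error into your reading.

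What separates the reading from the true threshold is the step size. If a portion has not inverted at 0.4% and the next has at 0.5%, the requirement lies between them. The same applies to NaOH, whose dose includes neutralising the acid already added and should be quoted with that acid dose. A formulation that has not switched by 1% gives only a lower limit.

Each first inverting dose will therefore be the true requirement under your mixing conditions rounded up to the next step, exceeding it by less than 0.1 percentage point at any clay loading.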